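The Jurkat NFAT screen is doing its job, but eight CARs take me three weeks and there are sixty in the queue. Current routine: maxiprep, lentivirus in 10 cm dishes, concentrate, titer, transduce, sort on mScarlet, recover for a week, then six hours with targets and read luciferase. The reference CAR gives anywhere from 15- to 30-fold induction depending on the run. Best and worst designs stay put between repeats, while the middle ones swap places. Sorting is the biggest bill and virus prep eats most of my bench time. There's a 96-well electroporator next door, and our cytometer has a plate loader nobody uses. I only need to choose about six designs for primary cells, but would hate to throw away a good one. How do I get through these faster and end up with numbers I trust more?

Drop the sort and move to small, unconcentrated virus preps in plates. Your assay already separates good from bad, which is all it needs to do, and Jurkat rankings won't reliably predict fine differences in primary cells.

Transfect 293T cells in 12-well plates with about 1 µg total DNA per well, using transfection-grade minipreps. Harvest at 48 hours, spin out debris and put three doses, say 5, 25 and 100 µL, onto 50,000 reporter cells in 96-well plates. Skip titering. Three or four days later, read mScarlet on the plate loader and choose wells around 20 to 40% positive, where most transduced cells have one copy. Stain for surface CAR too if you have a common reagent, since a construct can make the marker with almost no CAR protein.

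Run your six-hour assay in triplicate with antigen-positive targets, antigen-negative targets and medium alone, first equalizing the positive fraction with untransduced reporter cells. Put the reference CAR and a signaling-dead control on every plate. All sixty should fit into about ten days per round, and two rounds with independent virus will tell you more than extra wells.

Much of your 15- to 30-fold spread may come from dividing by a small, noisy baseline. Subtract the background, express the response as a percentage of the same plate's reference, and report unstimulated activity separately as tonic signaling. Frozen single-use banks of reporters and targets will also reduce drift.

Electroporation is the better choice if virus remains the bottleneck, since you can assay the next day, but high, uneven expression can exaggerate tonic signaling. If transduction is too low to match, read CD69 by flow within the mScarlet gate after overnight stimulation.

Pilot the workflow on eight designs you've already ranked, checking that the extremes hold. Then discard only clear failures, after checking that they made the CAR. If you can't stain it, blot those cultures for the cytoplasmic region of CD3 zeta beside reference and untransduced cells, looking for a CAR band above endogenous zeta. If it's faint or missing, sequence the plasmid and retest designs you care about without the marker cassette, which may restore expression, alongside a marker-free reference. Treat the middle as tied, and retest the best fifteen or so against low-antigen targets. Choose six with good responses, low tonic activity and different binders or architectures, because the brightest NFAT signal isn't necessarily the best T cell.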